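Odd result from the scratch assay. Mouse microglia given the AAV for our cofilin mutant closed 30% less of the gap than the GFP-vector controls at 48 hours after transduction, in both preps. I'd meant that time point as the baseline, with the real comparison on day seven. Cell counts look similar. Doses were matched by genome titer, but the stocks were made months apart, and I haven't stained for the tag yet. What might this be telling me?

Your mutant may already be working. In cultured neonatal microglia, even single-stranded AAV can express within one to two days, at least with the DJ capsid, so 48 hours isn't a safe baseline.

Transduction varies between capsids and labs, so check your GFP wells and stain for the tag at that time point. If tagged cells are common and selectively lag, the mutant is probably acting. Rare positive cells would hardly explain a 30% deficit, and slow untagged cells would implicate the stock, though faint expression is easy to miss.

A difference between the stocks is the other main suspect. Matching genome titers doesn't match endotoxin, empty capsids or infectivity, and both preps got the same two stocks. Test both for endotoxin, retiter them together, and compare Il1b and closure against untransduced cells. If the stocks differ, remake them side by side. Keep day seven, but take future baselines before transduction.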